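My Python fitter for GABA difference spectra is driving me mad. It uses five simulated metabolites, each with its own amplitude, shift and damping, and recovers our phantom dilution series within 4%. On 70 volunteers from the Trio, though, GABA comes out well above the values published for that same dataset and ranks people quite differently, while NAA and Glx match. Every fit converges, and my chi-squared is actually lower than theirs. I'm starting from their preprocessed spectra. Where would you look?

My bet is that GABA is broadening over signals your basis and phantoms lack: co-edited macromolecules, roughly half the 3.0 ppm peak, and a feature at 3.2 ppm, often prominent on Siemens. That lowers chi-squared but can inflate values and scramble rankings.

Overlay the mean data, GABA component, baseline and residual, looking for GABA spreading over 3.2 ppm. Plot the disagreement against fitted damping. Check whether the published values are GABA+ or GABA with macromolecules modelled separately. If separate, compare yours with their sum.

Add a 3.0 ppm Gaussian (14 Hz FWHM, scaled to two protons) and report its sum with GABA. Tie GABA's damping and shift to NAA's, keep the baseline stiff, and check neither component covers 3.2 ppm, even if residuals grow. Water-referenced values without tissue correction should rise with grey matter fraction, though with 70 people that's a rough check.

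If that doesn't help, run Osprey on the same spectra and overlay the five worst disagreements, looking for creatine subtraction artefacts.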